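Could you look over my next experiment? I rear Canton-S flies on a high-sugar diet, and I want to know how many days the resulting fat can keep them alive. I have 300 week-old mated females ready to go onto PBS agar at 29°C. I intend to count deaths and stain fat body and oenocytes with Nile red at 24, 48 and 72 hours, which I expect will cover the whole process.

Change the medium first, because PBS can cut survival short and make that fat seem to last days less than it could. Put most of your females on 2% agar with just the salts, trace metals and buffer of the holidic recipe. Keep some on PBS, since the benefit is not widely tested. Be ready for survivors up to about day ten, and extend staining to at least day seven, as 72 hours would miss the later loss of oenocyte lipid. Check triglyceride and glycogen close to death before concluding that they ran out.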